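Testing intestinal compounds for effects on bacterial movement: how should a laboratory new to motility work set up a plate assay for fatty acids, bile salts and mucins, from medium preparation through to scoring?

I'd start with a soft agar swim assay, using a motile wild type and a non-motile mutant. For E. coli or Salmonella, use 10 g tryptone, 5 g NaCl and 3 g agar per litre, keeping to one agar lot. Autoclave, cool to about 50 °C, add your compound and pipette 25 mL into each 90 mm dish. Let the plates set for three to four hours, use them that day and never invert them.

Try sodium acetate, propionate and butyrate at 10 to 50 mM, with pH-matched and sodium-matched controls. Long-chain fatty acids can go in at 10 to 200 µM from ethanol stocks, with equal solvent in every plate. Start individual bile salts at 0.1 to 2 mM, or crude bile at 0.05 to 0.5%. Use porcine gastric mucin at 0.1 to 0.5%, autoclaved separately, and confirm any hits with purified mucin, since crude material supplies nutrients and heating degrades it. Buffer all plates alike, for example with 50 mM MOPS at pH 7.

Bile salts can soften this agar even at 0.1%, which may widen halos without any change in motility. Check your preparation by comparing how far identical small beads sink in uninoculated bile and control plates at 30 °C. If the bile plates are softer, raise their agar concentration until the firmness matches.

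Grow cultures to an OD600 of about 0.5 and inject 2 µL halfway into the agar, avoiding the plastic. Incubate in a single layer in a humid box at 30 °C for about eight hours, using a pilot run to find when control halos cover a third to half of the plate.

Photograph against a dark background with side lighting and a ruler. Average two perpendicular diameters and express this relative to that day's control. Use three plates per condition on three separate days, treating days as your replicates. Measuring at several times gives an expansion rate, which separates slow spreading from a late start.

Run growth curves at the same doses, because halo size reflects growth and chemotaxis as well as swimming, and check hits under the microscope in liquid containing the compound. If your question is whether a compound attracts cells, a capillary assay is the better choice.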